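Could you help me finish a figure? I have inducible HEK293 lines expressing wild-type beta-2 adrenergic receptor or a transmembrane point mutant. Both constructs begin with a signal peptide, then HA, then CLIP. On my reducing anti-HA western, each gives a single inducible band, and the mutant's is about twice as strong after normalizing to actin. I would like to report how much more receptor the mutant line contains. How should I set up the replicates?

Change the primary antibody before you replicate. On constructs built like yours, anti-HA can overlook mature, N-glycosylated receptor despite denaturation, and that is often most of the protein. A mutant that matures poorly could then look more abundant without any rise in its total.

Grow parental cells and both lines, uninduced and induced. Also induce each line with about 6 µM tunicamycin present throughout. Warm the cleared lysates in reducing sample buffer at 60–65 °C without boiling, and run duplicate gels. Probe one blot with an anti-SNAP antiserum that recognizes CLIP, and the other with anti-HA.

Assign bands on the anti-SNAP/CLIP blot. Disregard anything present in parental cells, and look for a slow, mature band that gives way to a faster one with tunicamycin. After subtracting background, compare the lines using (mature + immature) / actin. Also calculate mature / (mature + immature), which will reveal a processing defect.

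This failure has only limited, qualitative support, and your HA antibody may be fine. Keep using it only if the two blots show the same pattern.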